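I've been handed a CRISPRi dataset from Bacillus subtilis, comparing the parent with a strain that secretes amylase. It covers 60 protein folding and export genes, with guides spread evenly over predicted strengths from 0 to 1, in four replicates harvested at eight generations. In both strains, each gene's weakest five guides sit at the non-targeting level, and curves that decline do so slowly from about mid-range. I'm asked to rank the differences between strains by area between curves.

Before I start, I want to be sure that area can see what we're after. It falls short for genes so sensitive that slight repression already depletes them badly. Their curves run together along the bottom, leaving only the weakest guides to show a strain difference. With such genes I would also compare fitted fitness at zero strength and merge the two lists.

Do I have any? The weakest five guides are at control level for all 60 genes in both strains, and nothing drops until around the middle. So I don't. An intercept comparison would subtract roughly zero from roughly zero. These are the gradual responses that area handles well, and I'll do the job as requested.

I'll first confirm that fitness is expressed as log2 fold change, centred on the non-targeting guides in each replicate. The generations already match.

Next I'll fit f(s) = B/(1 + exp(−H(s − M))) to every gene in each strain, estimating the plateau B, steepness H and midpoint M. Some curves won't have levelled off by full strength, so B may be loose. That is tolerable because I only need fitted values within the measured range.

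Then I'll evaluate secretor minus parent at 101 equally spaced strengths and take the mean. A negative number will say that the secretor is hurt more by losing that gene's expression.

For uncertainty, I'll resample replicates and guides, drawing the same guides for both strains, and refit each time. Genes whose 95% intervals miss zero become candidates, subject to a false discovery adjustment over the 60 tests.

I'll also plot average fitted fitness in one strain against the other. Secretion could burden the cells generally, so if there's an overall shift I'll report it and read individual genes against it.

Finally, I'll look over the raw counts for the leading genes and send back one table, sorted by area, with directions and intervals.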